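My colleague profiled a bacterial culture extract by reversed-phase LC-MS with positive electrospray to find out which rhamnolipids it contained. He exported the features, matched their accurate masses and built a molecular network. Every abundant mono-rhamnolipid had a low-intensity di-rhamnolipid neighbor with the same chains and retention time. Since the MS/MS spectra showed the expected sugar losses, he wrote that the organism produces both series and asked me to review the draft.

The claim of two series is not yet supported. Mono-rhamnolipids can generate weak di-rhamnolipid ions, probably when rhamnose freed in the source joins intact molecules. Such ions have the right formula, can lose sugar and can enter networks, so his checks cannot distinguish them from products. As much as half his list may be spurious. Relabeling the lighter ions as fragments could be worse, because it could discard the real compounds.

He should superimpose the chromatograms for every pair separated by 146.058 Da. Genuine di-rhamnolipids normally have their own earlier peaks on C18. Where the weak ion only shares its partner's apex and shape, he should retain a putative mono-rhamnolipid and mark the other as a probable source artifact.

Sugar addition rests on limited evidence, and sugar loss also occurs, so he must test the direction. Standards of both classes will show whether his gradient separates them and where each elutes. Pure mono-rhamnolipid, injected near the sample concentration, will show whether his instrument makes the heavier ion.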